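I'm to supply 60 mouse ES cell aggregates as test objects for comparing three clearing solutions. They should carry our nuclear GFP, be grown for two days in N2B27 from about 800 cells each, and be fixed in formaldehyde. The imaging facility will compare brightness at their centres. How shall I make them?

The specification is per object, but I can only pipette per container. Those amounts agree only if everything in a container joins up, and I can't assume that a method which achieves this in one medium will do so in another.

My habit would be hanging drops, whose reputation for single aggregates comes from serum with LIF. If the cells divided themselves among several, I'd supply undersized, uneven specimens, and a bright centre might be credited to good clearing when the light had merely crossed less tissue.

And N2B27 drops of 800–1,000 cells typically do give several unequal aggregates. The evidence is slim and the cause unknown, but the same medium gives single aggregates in round-bottomed wells.

So I'll seed 800 counted cells per well across one non-adherent, round-bottomed 96-well plate. At 48 hours I'll confirm one per well, keep them separate until fixed, and send twenty for each solution.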